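## Dim does not mean unsignaled

In mouse B cells carrying an H2B-Venus Notch reporter, reading dim cells as unsignaled, or simply as more divided, is unsafe. Histone fusions are usually long-lived and, without new synthesis, roughly halve at each division. Yet in LPS cultures, cells further along plasma cell differentiation are more often Venus-low at equal division number.

Before culture, about half of splenic marginal zone B (MZB) cells are already dim despite high levels of the Notch target Hes1. They are more often Ki-67-positive than bright MZB cells and contain more of the differentiation factors Irf4 and Blimp1.

## What to do

Gate MZB cells as CD21-high, CD23-low, and report the Venus-low percentage and bright-peak median separately. Measure Hes1 in both fractions: fix in 2% paraformaldehyde for 10 minutes at room temperature, permeabilize in ice-cold 100% methanol for 10 minutes, and stain for 1 hour at room temperature. This reveals target expression that Venus misses, though it does not prove ongoing signaling, because other pathways also regulate Hes1.

For cultures, label CD43-depleted splenic B cells with a division dye such as CellTrace Far Red. Plate 5 × 10^5 cells per well in flat-bottom 96-well plates, in supplemented RPMI-1640 with 10% FCS and 50 µg/ml LPS. Stain for CD138, B220 and viability, then compare Venus-low percentages across CD138 levels at equal dye intensity. This exposes differentiation-associated dimness whatever its cause, without correcting the reading.

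## Possible causes and a check

Differentiation may remove H2B-Venus through chromatin reorganization or faster degradation. Alternatively, already dim founders may differentiate preferentially, or differentiating cells may stop making Venus while their neighbors continue.

If the cause matters, culture a narrowly sorted Venus-bright MZB population and compare Venus in CD138-high cells with F0/2^n, where F0 is starting fluorescence and n is division number, subtracting background from both readings. Values below this prediction suggest loss beyond dilution.

## Scope and default

These patterns occur in CBF:H2B-Venus mice, with the division-matched association established only in LPS culture. Most splenic plasma cells are also dim after immunization. Follicular cells show no comparable dimming ex vivo, and the reporter remains informative in MZB precursors, where Venus and Hes1 rise together. Other reporters and human cells are untested, so assume neither fidelity nor failure there.

By default, compare Venus at matched division number and differentiation stage, and measure an endogenous Notch target before calling dim cells unsignaled.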